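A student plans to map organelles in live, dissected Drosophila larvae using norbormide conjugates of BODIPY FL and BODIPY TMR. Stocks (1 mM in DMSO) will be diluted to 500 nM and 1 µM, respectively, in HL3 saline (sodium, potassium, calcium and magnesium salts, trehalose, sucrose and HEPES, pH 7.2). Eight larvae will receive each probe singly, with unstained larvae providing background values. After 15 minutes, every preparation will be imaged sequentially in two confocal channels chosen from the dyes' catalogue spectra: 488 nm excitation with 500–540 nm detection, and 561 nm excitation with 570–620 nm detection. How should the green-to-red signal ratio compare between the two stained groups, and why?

The colour of a BODIPY conjugate is set by the dye's conjugated ring system, while norbormide mainly influences where it accumulates. BODIPY FL absorbs near 505 nm and emits near 513 nm, whereas the extended conjugation of BODIPY TMR shifts these peaks to about 544 and 570 nm. Both spectra move only slightly with polarity or pH, so catalogue values are a good guide in saline and membranes.

The FL probe is excited efficiently at 488 nm and emits strongly within 500–540 nm, but hardly absorbs at 561 nm. The TMR probe is excited well at 561 nm and emits within 570–620 nm. It also absorbs weakly at 488 nm, but very little of the resulting emission falls below 540 nm, and sequential imaging keeps that emission out of the red measurement.

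After background subtraction, the green-to-red ratio should therefore be much higher in FL-stained larvae than in TMR-stained larvae, with each group's other channel close to background. The twofold concentration difference affects brightness but largely cancels within each ratio.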